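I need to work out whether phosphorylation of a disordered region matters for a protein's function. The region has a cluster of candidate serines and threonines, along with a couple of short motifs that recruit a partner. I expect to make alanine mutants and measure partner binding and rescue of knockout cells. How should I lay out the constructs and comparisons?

I'll start by mapping the whole stretch the partner is predicted to hold. In 53BP1, alanine outside an anchor weakens DYNLL1 binding, probably directly, and my protein might behave similarly.

Sites within those footprints need single and combined mutants. I'll compare them with parent and anchor-disabled protein, with and without phosphatase, checking that dephosphorylation is complete. If a mutant still trails the treated parent, the residue itself counts. Should a flanking change hurt binding, I'll first try sparing entire footprints in my multi-site construct, then verify normal binding before attempting rescue.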